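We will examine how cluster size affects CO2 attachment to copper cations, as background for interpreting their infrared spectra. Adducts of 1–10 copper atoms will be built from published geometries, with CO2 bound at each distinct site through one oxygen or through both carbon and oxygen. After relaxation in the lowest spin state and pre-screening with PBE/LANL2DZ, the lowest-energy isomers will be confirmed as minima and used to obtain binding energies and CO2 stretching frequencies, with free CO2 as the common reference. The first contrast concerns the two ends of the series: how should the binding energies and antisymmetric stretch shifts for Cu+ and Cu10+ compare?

Let's ride along with the CO2. Approaching Cu+, we feel a concentrated charge that polarizes us and draws in one oxygen. Approaching Cu10+, we feel that charge spread over ten atoms, so the pull is weaker. Bending to bind through carbon requires electron donation from the metal, which these cations supply poorly, so we stay nearly linear and end-on. The lowest spin states are also sensible, with a singlet for Cu+ and a doublet for Cu10+.

Could the cheap pre-screen leave us in the wrong structure? It could swap closely spaced sites on Cu10+, but those should all offer similarly weak binding and small shifts. To upset the comparison, it would need to miss a site stronger by roughly half an electronvolt or wrongly favor bent CO2. Both are unlikely, and bending would be obvious from a stretch lowered by hundreds of wavenumbers.

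We therefore expect Cu+ to bind substantially more strongly, at roughly 0.7–1 eV against 0.2–0.4 eV for Cu10+. Its antisymmetric stretch should lie a few tens of wavenumbers above that of free CO2 calculated at the same level, while Cu10+ should give a much smaller blue shift, close to the free value.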